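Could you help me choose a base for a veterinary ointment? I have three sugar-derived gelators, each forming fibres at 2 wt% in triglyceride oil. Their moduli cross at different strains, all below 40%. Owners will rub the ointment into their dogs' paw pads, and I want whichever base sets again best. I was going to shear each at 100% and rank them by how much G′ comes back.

A fibrillar gel can show G″ above G′ without its network being destroyed. It may therefore recover nearly everything after 100% strain and very little after the much larger strains of rubbing. Neither your proposed ranking nor the crossovers can reliably pick the winner, so extend the comparison to about 700%.

1. Use sweeps at 1 Hz to choose a probe strain that is linear for all three bases.
2. Load fresh material and establish its starting G′. Apply 100% for 3 minutes and probe for 30, then continue with 200%, 300% and so on through 700%.
3. Divide every recovered modulus by the starting value and multiply by 100. Using the previous cycle conceals cumulative losses.
4. Separate amplitude from history with new loadings at 100%, 700% and wherever recovery halved. Give each three cycles of 10 minutes' breaking and 50 minutes' recovery.
5. Watch for ejected material, and recheck weak recovery at another gap.

Report both extremes, but choose mainly on severe recovery. Few gels underpin the 700% figure, so go higher if all three withstand it.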